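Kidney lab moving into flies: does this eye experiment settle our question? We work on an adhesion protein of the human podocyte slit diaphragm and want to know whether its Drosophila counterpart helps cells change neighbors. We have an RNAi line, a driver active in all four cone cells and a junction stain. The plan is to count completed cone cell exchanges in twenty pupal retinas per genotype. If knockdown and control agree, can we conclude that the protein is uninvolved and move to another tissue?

Best answer: That conclusion could discard a protein that does affect the exchange, and it would give the wrong verdict on Hibris, a fly relative of nephrin. Depleting Hibris throughout the quartet changes little. Depleting it only in the anterior and posterior cells, which let go of each other, stops the exchange in a substantial minority of clusters.

Your driver also leaves out the two primary pigment cells wrapped around the quartet. When both lose Roughest, the binding partner of Hibris, most clusters go wrong, although Hibris knockdown there has no such effect. Roughest also matters in the polar and equatorial cone cells, which come together. Since even binding partners differ in their sensitive positions, examine every position for your protein.

1. Express your existing RNAi in marked clones, so that retinas contain untouched, partly depleted and fully depleted clusters.
2. Apply your junction stain at an age when untouched clusters in the same retina have finished the exchange. Otherwise a young cluster could be counted as a blocked one.
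3. Write down which of the four cone cells and two pigment cells carry the clone marker, and whether the new contact has formed.
4. Bin the clusters by the pairs affected (letting go, coming together or wrapping around), distinguishing one marked member from two.
5. Calculate failures divided by clusters scored for each bin. Resist combining bins to raise your numbers. Many clusters succeed even in a sensitive bin, and adding insensitive ones shrinks the difference you are looking for.
6. Compare every partly depleted bin with the bin in which all six cells are marked. More failures with partial depletion mean that uniform loss is covering up an effect.

This behavior is established for Hibris and Roughest in this one slow fly rearrangement, so it may not carry over to podocytes. For your question about the eye, set up the clone crosses before changing tissues.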